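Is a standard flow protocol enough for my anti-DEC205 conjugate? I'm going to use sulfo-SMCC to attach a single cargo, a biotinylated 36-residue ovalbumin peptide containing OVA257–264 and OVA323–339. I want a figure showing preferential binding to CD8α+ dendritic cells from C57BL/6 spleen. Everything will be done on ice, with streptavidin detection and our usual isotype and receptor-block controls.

Yes, it is. The conjugates that cause trouble in this assay carry the minimal OVA257–264 peptide or phosphorothioate CpG 1668, each of which binds dendritic cells regardless of the antibody's specificity. Your only cargo is the 36-residue peptide. Although it includes the short epitope, it adds no DEC205-independent staining to these cells, so you can proceed normally.

1. Remove uncoupled peptide after conjugation and measure the antibody concentration. A suitable staining dose is 30 nM, which is about 4.5 µg/ml of IgG.

2. Make a single-cell spleen suspension, lyse the red cells, and enrich for dendritic cells if that is your habit. Resuspend in cold, biotin-free staining buffer and block Fc receptors.

3. Set out tubes for the conjugate, the isotype, the receptor block and streptavidin without conjugate. Prepare single-colour compensation controls as you would for any panel.

4. Add unlabelled anti-DEC205 to the block tube at 100 µg/ml and leave it for 15 minutes.

5. Add the conjugate or isotype to the appropriate tubes, incubate on ice for about half an hour, and wash twice.

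6. Add fluorescent streptavidin with your antibodies to CD11c, MHC class II and CD8α. Keep the tubes cold and dark, wash again, and include a viability stain.

7. Acquire all samples with the same settings. Gate on live, single dendritic cells, and then divide them by CD8α expression.

You should see the pattern familiar from bare anti-DEC205, with staining concentrated on CD8α+ cells and falling to background in the blocked tube. There's no need to switch to a genetic fusion or add further competitors for this figure. Overlay the conjugate and control histograms for each subset, give their median intensities, and present the result as selective DEC205 binding.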